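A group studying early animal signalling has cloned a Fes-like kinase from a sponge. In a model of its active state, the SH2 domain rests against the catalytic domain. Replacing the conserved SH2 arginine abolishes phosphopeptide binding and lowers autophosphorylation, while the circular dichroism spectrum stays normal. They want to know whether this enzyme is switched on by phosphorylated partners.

Activity here can depend on both pocket occupancy and the activating SH2–kinase contact. The mutant isolates occupancy only if that contact survives. Circular dichroism averages over the whole fold, so a few displaced contact residues go unnoticed.

We therefore need a local reporter. Each backbone amide gives a ¹H-¹⁵N HSQC peak whose position reflects its surroundings. Ligand, solution conditions and mutation all move peaks. Omit ligand and match pH, salt, temperature and concentration, and the differences between ¹⁵N-labelled wild-type and mutant SH2 domains must come from the mutation.

Nitrogen shifts span a wider range than proton shifts, so scale them for each assigned residue:

Δδ = √[ΔδH² + (0.14 × ΔδN)²]

Most peaks barely move and thus define the background. Flag those about two standard deviations above it, plus any that vanish, and map them onto the active-state model.

It follows that changes confined to the pocket support a selective binding defect, whereas changes reaching the interface leave two explanations for the lost activity. Since charge alone also moves peaks, they do not prove a weakened contact. In that case, test whether phosphopeptide stimulates purified wild-type enzyme.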